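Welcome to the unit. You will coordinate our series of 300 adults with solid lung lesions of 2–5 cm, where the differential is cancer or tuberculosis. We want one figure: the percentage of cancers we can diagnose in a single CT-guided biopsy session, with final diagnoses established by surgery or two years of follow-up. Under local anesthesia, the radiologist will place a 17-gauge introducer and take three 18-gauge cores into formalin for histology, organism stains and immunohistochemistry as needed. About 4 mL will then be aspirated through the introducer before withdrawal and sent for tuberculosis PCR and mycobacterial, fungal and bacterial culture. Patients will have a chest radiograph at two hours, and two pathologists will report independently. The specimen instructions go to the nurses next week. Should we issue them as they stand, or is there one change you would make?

Since your figure is the percentage of cancers diagnosed in one session, I would start with how a cancer could be missed. Three 18-gauge cores from a solid lesion of 2–5 cm should usually provide enough for histology and immunohistochemistry, so I see no reason to add passes and their bleeding risk. Formalin rules out culture, but you have fresh aspirate for that. Surgery or two years of follow-up should expose nearly all missed cancers, and independent reporting guards against misreading.

What two pathologists cannot correct is tumor that never reaches a slide. All three cores come through one introducer, so they sample much the same region, and lesions of this size can contain necrosis, fibrosis or inflammation. If one core misses viable tumor, the others may too. Suction through the introducer collects loosened cells and fragments from around the needle tracks, and could recover malignant cells that the cores lack. Yet all 4 mL goes to microbiology, where none of the tests can recognize cancer. A patient could therefore count as a failed diagnosis even though diagnostic cells were collected in that session.

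Would sharing the aspirate compromise the tuberculosis workup? A smaller volume could cost some sensitivity when bacilli are scarce, but about 2 mL is typically workable for PCR and cultures, and the cores still get organism stains. The aspirate may also be mostly blood, so I cannot predict how many diagnoses it would add. Still, examining it requires no further puncture and bears directly on your only endpoint.

I am fairly confident this merits one change before the instructions go out. Have the nurses divide every aspirate aseptically, sending about half fresh to microbiology and half for cytology with a cell block, with malignancy in either the cores or the aspirate counting as a diagnosis for that session.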